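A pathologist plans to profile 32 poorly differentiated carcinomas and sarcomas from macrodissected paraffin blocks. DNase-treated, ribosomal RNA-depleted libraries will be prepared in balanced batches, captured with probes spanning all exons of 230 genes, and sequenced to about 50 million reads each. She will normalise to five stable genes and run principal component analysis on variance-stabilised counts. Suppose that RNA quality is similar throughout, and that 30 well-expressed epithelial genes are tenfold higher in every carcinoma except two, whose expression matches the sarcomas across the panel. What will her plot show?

Principal component analysis finds the directions of greatest shared variation. A tenfold difference is about 3.3 log2 units, and variance stabilisation preserves nearly all of it for well-expressed genes. Thirty genes shifting together separate the groups by roughly 18 units (3.3 times the square root of 30), which is large beside ordinary gene-by-gene scatter.

Differences in tumour content could blur this, since stroma dilutes epithelial transcripts. However, the blocks are macrodissected, and the tenfold difference is already present in the samples, so remaining variation should mainly spread points within groups. Balanced batches, similar RNA quality and ample depth leave no obvious technical factor large enough to compete. The analysis also ignores diagnostic labels, placing each tumour by expression alone.

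Her plot should show two groups, most likely separated along the first component, with the epithelial genes carrying the largest loadings. One will contain all the carcinomas but two. The other will contain the sarcomas, with those two carcinomas lying among them.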